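Seeing a low platelet count, one might diagnose a shortage in the patient. But if citrated blood has spent hours on a mixer, platelets have clumped in the tube, and fewer are counted than were drawn.

Likewise, cattle neutrophils isolated after a day's refrigeration perform poorly because these white cells have begun to die, however healthy the animal was. By different routes, both samples lose their original state while waiting.

**Exercise**

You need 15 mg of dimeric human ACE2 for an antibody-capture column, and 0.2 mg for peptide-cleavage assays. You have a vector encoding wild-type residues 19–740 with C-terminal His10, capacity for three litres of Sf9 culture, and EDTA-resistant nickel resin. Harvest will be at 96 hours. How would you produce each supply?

**Solution**

Look for an interval in which reactive material is left unstabilised, because its starting form will decline throughout. Here the flask replaces the blood tube, and tagged enzyme replaces the single platelet or viable neutrophil. Nickel would capture only a fraction of the secreted protein, imitating an expression failure. Blood can simply be processed sooner, but protein needs days to accumulate and must be protected meanwhile.

ACE2 is a zinc carboxypeptidase that probably cuts off its own tag during culture. For the column, activity is unnecessary, so introduce the pocket-blocking mutation T371W and grow two litres without EDTA, expecting about 10 mg/L. For the assays, keep wild type and add 1 mM EDTA to the remaining litre at infection. This saves the tag but yields 1 mg/L or less, so confirm the yield in a pilot. Restore activity by diluting out the EDTA and assaying with 10 µM zinc chloride.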